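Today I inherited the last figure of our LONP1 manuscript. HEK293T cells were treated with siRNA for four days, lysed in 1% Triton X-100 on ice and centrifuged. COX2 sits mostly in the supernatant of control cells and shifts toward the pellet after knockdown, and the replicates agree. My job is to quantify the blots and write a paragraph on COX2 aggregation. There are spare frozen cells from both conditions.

I cannot call this aggregation yet. COX2 is membrane-embedded, and Triton alone can leave easily dispersed material in the pellet, however reproducibly. I will make matched lysates from both conditions, halve them, and sonicate one half in detergent before spinning, starting with eight 5-second pulses on ice. After 15 minutes at 20,000 × g, I will compare pellet/(pellet + supernatant). CLPX should stay in the knockdown pellet while SOD2 and VDAC are extracted. If the excess COX2 persists, aggregation is supported. If it is released, my paragraph will say "detergent-insoluble but sonication-sensitive."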